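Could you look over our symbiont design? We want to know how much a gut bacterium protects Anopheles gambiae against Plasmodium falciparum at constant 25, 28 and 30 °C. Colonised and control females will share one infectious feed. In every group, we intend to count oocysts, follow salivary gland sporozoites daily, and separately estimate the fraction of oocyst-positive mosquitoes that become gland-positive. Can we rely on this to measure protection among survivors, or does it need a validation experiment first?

Yes, you can rely on it without a separate pilot, because you will measure gland infection directly. Midguts alone could mislead you. In a laboratory combination of these species, almost every oocyst-positive survivor becomes gland-positive at moderate temperatures, but only about one in seven does under continuous 30 °C. Your strains and oocyst loads could give another fraction, so estimate it in each group.

Count oocysts at their expected peak. Then dissect 10–60 females per group daily until gland prevalence levels off, using the larger numbers at 30 °C.

Fit both datasets together, with gland positives binomial at probability O × C × F(t). O is the probability of oocyst infection, C is the fraction converting to gland infection, and F(t) is the share of converters positive by day t. The fit assumes that infection does not alter survival.

Compare groups within each temperature, so that losses from heat are not credited to the bacterium. Report protection as one minus the ratio of O × C in colonised females to O × C in controls.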